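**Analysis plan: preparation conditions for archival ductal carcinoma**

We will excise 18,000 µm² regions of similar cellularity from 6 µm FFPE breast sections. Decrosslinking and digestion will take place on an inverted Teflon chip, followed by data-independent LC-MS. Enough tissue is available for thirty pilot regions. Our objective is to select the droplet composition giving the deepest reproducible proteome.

**Reference condition.** The default will be 13 µL of detergent-free 25 mM triethylammonium bicarbonate. We expect identifications to decline with any dodecyl maltoside (DDM), whose protection against adsorption is probably unnecessary on Teflon. A titration lacking zero would therefore merely select the least harmful dose.

**Local check.** Because evidence across laboratories is inconsistent, six matched regions each will receive 0%, 0.02%, 0.1% or 0.2% DDM. Six more will receive plain 100 mM buffer, which we expect to underperform 25 mM. Reagent and empty-membrane blanks will accompany them.

**Processing.** Droplets will hang over a prechilled plate for 40 minutes on a 90 °C block and cool for five minutes. Digestion will use 2.5 µL of 10 ng/µL trypsin/Lys-C for one hour at 37 °C, before acidification and C18 loading.

**Decision.** Each arm will be searched separately without fixed cysteine alkylation. We will compare protein groups, peptides, coefficients of variation and missed cleavages. DDM will be adopted only for a reproducible gain in counts, since a larger membrane-protein share can conceal a smaller total.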